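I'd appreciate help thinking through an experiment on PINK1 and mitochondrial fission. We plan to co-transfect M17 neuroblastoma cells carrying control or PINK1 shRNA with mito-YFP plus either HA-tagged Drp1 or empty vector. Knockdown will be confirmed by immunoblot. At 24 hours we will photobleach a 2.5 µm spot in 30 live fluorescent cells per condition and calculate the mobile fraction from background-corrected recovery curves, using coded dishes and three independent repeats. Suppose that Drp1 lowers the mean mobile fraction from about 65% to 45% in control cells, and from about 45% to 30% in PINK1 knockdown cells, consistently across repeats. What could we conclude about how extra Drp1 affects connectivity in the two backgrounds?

Extra Drp1 reduces mitochondrial connectivity in both backgrounds, by a similar proportion. The falls of 20 and 15 percentage points are each about a third of the starting value. PINK1 knockdown cells begin less connected but remain responsive to Drp1.

The mobile fraction reflects how much unbleached YFP can reach the spot through continuous mitochondria, so lower values fit greater fragmentation. You select cells by YFP without seeing HA-Drp1, and some could lack it. However, plasmids delivered together mostly enter the same cells, and any YFP-only cells would pull the mean towards the empty-vector value. They could make you slightly underestimate the effect, but could not create the consistent drop in both lines.

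Analyse the means from the three repeats, with background and Drp1 as factors. The pattern does not establish whether PINK1 acts through Drp1, since either a shared, unsaturated pathway or separate ones could produce it. It does show that the effects accumulate, with connectivity lowest when PINK1 depletion and extra Drp1 are combined.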